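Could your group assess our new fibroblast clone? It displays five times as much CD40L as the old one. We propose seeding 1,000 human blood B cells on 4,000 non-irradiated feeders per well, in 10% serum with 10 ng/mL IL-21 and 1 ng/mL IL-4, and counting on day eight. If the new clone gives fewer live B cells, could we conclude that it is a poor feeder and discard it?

We can run that, but you would be ranking two strengths of one signal while holding another signal fixed. When inputs interact, such a ranking belongs to the background in which it was made. More stimulation may be harmless in one medium and costly in another.

Your background includes IL-4. With CD40L feeders and IL-21, it can reduce viability and yield at just 1 ng/mL, and the penalty grows with CD40L expression. One untested idea is that CD40 pushes cells to divide while IgE switching leaves DNA breaks that call for arrest. Your new clone could therefore lose this comparison and be thrown away, although it might support excellent expansion without IL-4.

Let us run both clones with zero and 1 ng/mL IL-4, keeping IL-21 constant, in randomised replicate wells from several donors. We would measure viability and absolute live counts, then compare the clones separately in each medium. High and low expression are relative, and clones can differ in other ways, so yours need this direct test. If the deficit appears only with IL-4, keep both. Use the new clone with IL-21 alone when you want numbers, and the old one, at about 4,000 per well, for better early survival when IgE switching requires IL-4.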